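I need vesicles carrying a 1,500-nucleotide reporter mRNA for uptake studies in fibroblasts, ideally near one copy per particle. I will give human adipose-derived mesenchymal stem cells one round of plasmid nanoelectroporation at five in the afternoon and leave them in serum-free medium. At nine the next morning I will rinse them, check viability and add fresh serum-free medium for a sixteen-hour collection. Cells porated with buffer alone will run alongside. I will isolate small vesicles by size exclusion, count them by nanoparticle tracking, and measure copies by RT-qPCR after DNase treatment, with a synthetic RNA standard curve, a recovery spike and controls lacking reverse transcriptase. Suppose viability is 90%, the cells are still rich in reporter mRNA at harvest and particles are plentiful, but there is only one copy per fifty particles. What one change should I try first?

A fiftyfold shortfall is more than I can comfortably blame on measurement. The standard curve and recovery spike account for poor amplification and extraction losses, while leftover plasmid would push the count upward. Nanoparticle tracking does count things other than vesicles, but serum-free medium and size exclusion make it unlikely that they account for 98% of my particles.

Could the message simply be too big? At 1,500 nucleotides it weighs about 500 kilodaltons and can fold to a few tens of nanometers, so it fits inside a 100 nm vesicle. The cells are 90% viable and still full of it, which gives me little reason to deliver more plasmid or use a stronger promoter. They have the RNA, but the vesicles I collected were rarely taking it out.

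That makes me look at the clock. Poration injures membranes and admits calcium within seconds, and the repair and stress responses that stimulate vesicle release should fade over hours. Plasmid transcripts can begin accumulating within a few hours, so abundant message and stimulated release probably overlap most during the first night. My rinse comes sixteen hours after the pulse and discards everything released in that period. What I keep covers hours sixteen to thirty-two, when the cells may have returned to ordinary secretion, which packages long mRNAs very rarely. That would give healthy cells, plentiful particles and few copies per particle, just as supposed.

Loading might instead be poor at all times, in which case I would need to engineer a way to tether the RNA into vesicles. That means new constructs, however, whereas testing the timing uses medium I already produce. The early medium will contain more residual plasmid and RNA leaked from injured cells, so I would watch the controls lacking reverse transcriptase and count only copies that resist RNase unless detergent is present.

I will move the collection to the first sixteen hours, harvesting the overnight medium at nine. I expect an improvement, though I am much less sure of reaching one copy per particle.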